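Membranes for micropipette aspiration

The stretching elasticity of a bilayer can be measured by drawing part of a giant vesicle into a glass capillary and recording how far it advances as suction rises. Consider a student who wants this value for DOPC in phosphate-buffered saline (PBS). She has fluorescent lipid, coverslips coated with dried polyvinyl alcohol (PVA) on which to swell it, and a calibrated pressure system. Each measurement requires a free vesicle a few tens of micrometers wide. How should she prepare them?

Most people would spread plenty of lipid, let it swell and tap the chamber. Tapping works in dilute buffer, where vesicles grow as separate spheres. In PBS, however, they grow as crowded hemispheres attached to the PVA, and they come away in packed clusters unsuitable for aspiration. Even brief sonication leaves smaller vesicles with tubules and debris.

The remedy is sparse growth followed by gentle flow. Spread about 1.3 µg of lipid per cm², which is 5 µl of a 1 mg/ml solution over a 22 mm circle. Dry it under vacuum for at least two hours, then swell it in 1 ml of PBS for about an hour at room temperature. Without tapping, slowly pipette 200 µl up and down just above the film. Use a cut tip to move the suspension into a chamber pretreated for five minutes with 3 mg/ml beta-casein.

Look for single, clean vesicles of roughly 10–100 µm. The suggested load rests on qualitative imaging, so lower it if clusters persist.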